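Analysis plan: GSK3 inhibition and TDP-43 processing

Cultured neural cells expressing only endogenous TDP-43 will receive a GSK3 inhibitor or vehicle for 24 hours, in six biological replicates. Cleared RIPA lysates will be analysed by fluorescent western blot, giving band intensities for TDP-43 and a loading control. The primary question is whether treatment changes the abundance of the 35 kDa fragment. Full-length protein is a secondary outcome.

**Detection.** We will use Abcam ab57105 on PVDF, at 1:1,000 overnight at 4°C, with a near-infrared anti-mouse secondary. The customary Proteintech 10782-2-AP may register full-length protein without the basal fragment, notwithstanding its overlapping immunogen. That failure could make a reduction exceeding 50% look like no effect.

**Validation.** Because this preference is narrowly supported and not consistent across laboratories, both antibodies will first be tested on vehicle and TDP-43 knockdown lysates. Analysis will proceed only if the vehicle fragment would stay quantifiable after such a reduction. An absent band will prompt an antibody review and will not be scored as zero cleavage.

**Quantification.** Standard and overexposed images will be acquired. Each band will be measured where its raw signal is unsaturated, after checking for spillover and subtracting local background. We will report fragment/loading control, fragment/full-length and full-length/loading control relative to vehicle, with confidence intervals.

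**Interpretation.** A claim of altered soluble fragment will require both fragment ratios to agree. These data alone will not distinguish changes in cleavage, clearance or aggregation.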